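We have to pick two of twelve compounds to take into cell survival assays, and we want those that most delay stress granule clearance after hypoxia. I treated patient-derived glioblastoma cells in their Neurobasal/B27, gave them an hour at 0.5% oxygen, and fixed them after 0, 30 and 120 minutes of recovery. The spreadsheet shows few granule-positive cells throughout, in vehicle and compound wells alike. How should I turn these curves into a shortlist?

Hold off on the shortlist, because clearance can only be measured if granules formed first, and your vehicle wells had few at time zero. A likely reason is Neurobasal's roughly 0.23 mM sodium pyruvate, which can interfere with granule induction by hypoxia. Fitting these curves could simply rank noise.

That explanation has only narrow support, so check it with vehicle alone. Compare Neurobasal/B27 against serum-free, high-glucose DMEM with glutamine, either lacking pyruvate or supplemented to 1 mM. Rinse and switch an hour before exposure, and include normoxic counterparts. Without pyruvate, one to two hours of hypoxia can give granules in most cells.

Once induction is clear, rerun the compounds, adding them at the medium change. Fix immediately after hypoxia and at 15, 30, 60 and 120 minutes of recovery, then score foci with two markers. Vehicle granules should largely vanish within half an hour.

For each treatment, divide the percentage of positive cells at each recovery time by its starting percentage. Advance the two compounds with good initial induction and the greatest persistence, provided they leave normoxic cells negative.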